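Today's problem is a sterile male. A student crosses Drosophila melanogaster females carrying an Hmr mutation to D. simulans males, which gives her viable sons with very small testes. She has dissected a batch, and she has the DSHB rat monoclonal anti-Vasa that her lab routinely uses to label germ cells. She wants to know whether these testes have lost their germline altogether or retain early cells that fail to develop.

Before she stains anything, ask whose Vasa she will see. That monoclonal recognizes the melanogaster protein and misses the simulans protein. In ovaries from this kind of cross, only simulans Vasa is detectable from the germarium through stage 3, so occupied germaria can look empty. The evidence is qualitative and limited to one cross, and we cannot assume that testes behave alike. She has to check.

Her most important move is to count with an antibody that recognizes both proteins, confirmed on testes of each parent species. She should set the microscope on hybrid tissue, allowing for faint signal, and put the monoclonal in a second channel. Of the testes positive with the cross-reactive antibody, the fraction negative with the monoclonal estimates how often it misses. A bright melanogaster control cannot tell her that.

Next, she should examine apparently empty testes with Traffic jam for somatic cells and alpha-spectrin for spectrosomes and fusomes. Finally, she reports occupied testes over all testes scored, naming the antibody and explaining how she chose the specimens.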